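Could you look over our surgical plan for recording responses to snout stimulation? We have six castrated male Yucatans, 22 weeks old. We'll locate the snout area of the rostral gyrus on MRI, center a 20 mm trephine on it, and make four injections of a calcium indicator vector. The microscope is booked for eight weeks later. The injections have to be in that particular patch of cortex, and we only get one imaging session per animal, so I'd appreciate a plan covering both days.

The main change is to move the trephine laterally, so that your snout target sits in the medial half of the hole. Eight weeks is long enough for the growing skull to remodel and the brain to tilt within it. Lateral cortex gets covered while medial cortex stays accessible, and I can't promise which way a centered target would go.

On injection day, proceed as follows.

1. Cut the offset hole, checking that the objective will still clear the medial edge.
2. Relax the brain with 30–45 degrees of head-up tilt and an end-tidal CO2 of 33–35 mmHg.
3. Ease a flat, transparent PDMS disk 5–10 mm beneath the dural margins and glue it to the dura. It guards against adhesions that would tear your recording area. Sutures pull through, and an unfixed disk drifts.
4. Make all four injections through the disk, using the front-to-back axis for spacing and avoiding the sagittal sinus and its veins.
5. Mark the sites on a vessel photograph and log how far each is from the rim.
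6. Seat a rigid polypropylene ring, unattached to the disk, to hold back bone and soft tissue. Bury everything under skin so the pig can't rub it loose.

On imaging day, work in this order.

1. Inspect the window. If it is opaque throughout, look for a membrane under the disk, remove it, and put in a new disk.
2. Orient yourself with the photograph, log the rim distances again, and record from the most medial sites first.
3. Track any absent site along its vessels to the rim. Widen the hole laterally, resecure the disk, and check fluorescence before deciding the indicator didn't express. Have bone instruments ready for this.

I can't give you an offset in millimeters, because the shift has only been described qualitatively. Your two sets of distances will supply one for later pigs.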